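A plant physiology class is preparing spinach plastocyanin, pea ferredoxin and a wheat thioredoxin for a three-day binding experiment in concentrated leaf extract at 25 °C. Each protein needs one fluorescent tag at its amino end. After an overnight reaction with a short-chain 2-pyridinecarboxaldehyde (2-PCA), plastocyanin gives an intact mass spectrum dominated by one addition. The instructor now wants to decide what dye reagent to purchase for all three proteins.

**Question 1. Does the plastocyanin spectrum settle the purchase?**

It does not, because selectivity and stability change with each pairing of protein and reagent, even between close analogues. The spectrum also counts tags without locating them. A 2-PCA can form durable adducts away from both the terminus and lysines, and these might remain after the intended tag falls off. The evidence comes from few proteins, and the sites and frequency are unknown, so the class should screen all three.

**Question 2. How should the screen be run and read?**

Confirm that each terminus is free. Proline at position two rules out 2-PCAs and triazolecarbaldehydes. Test small aliquots with different 2-PCAs, a triazolecarbaldehyde, an oxazoline, 2-ethynylbenzaldehyde, and benzaldehyde with cyanoborohydride. The last three also react with lysines.

Incubate 50 µM protein with 100 equivalents in pH 7.5 phosphate at 37 °C for 23 hours, reducing ethynylbenzaldehyde to 10–25 equivalents. Acquire spectra on either side of a 24-hour dialysis at 4 °C. Species 18 Da heavier than the expected dehydrated 2-PCA product warn of off-target attachment.

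Single-label yield equals singly modified intensity divided by total intensity, including unmodified protein. List multiple labeling separately. If it persists, doubt the singly tagged material as well, and either map it by digestion and tandem mass spectrometry or abandon that reagent.

**Question 3. What decides the winner?**

The deciding quantity is correctly placed single tag at the time of use. Some conjugates lose about half within days, even when cold. Follow each for up to a week at its storage temperature and at 25 °C, dialyzing so that released reagent cannot reattach. Compute loss as 1 − (current labeled fraction / initial labeled fraction). Because leaf extract is rich in protein, also challenge with 1,000 equivalents of a dipeptide. Shifting pH between 6 and 8 will help little. Select a common reagent only if all three proteins pass, and repeat the checks with the actual dye.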